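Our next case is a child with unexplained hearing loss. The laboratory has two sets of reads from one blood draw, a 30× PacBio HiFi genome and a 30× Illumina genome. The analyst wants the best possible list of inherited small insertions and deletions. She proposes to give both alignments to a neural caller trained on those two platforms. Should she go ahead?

What a second platform contributes depends on how accurate its reads are. Trouble arises when shallow, noisy reads, such as 10× of R9.4.1 Nanopore, are added to data that are already adequate. They disagree about the lengths of homopolymers and tandem repeats, and they can leave you with around three times the error of 30× Illumina alone, even if the model was trained on that mixture.

Now look at this child's long reads. They are HiFi, and there are plenty of them. Both inputs are accurate, so that source of confusion is missing. Adding Illumina to HiFi at this depth can be expected to help with indels, perhaps removing about half the errors. She should therefore proceed as proposed: align both sets to the same reference, run the caller on them together, and filter as usual.

Reports on combining platforms do vary, so her routine validation still applies. She should run a reference sample that the model has never seen, at matching depths, and confirm that the combined indel F1 beats that of the better single platform.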